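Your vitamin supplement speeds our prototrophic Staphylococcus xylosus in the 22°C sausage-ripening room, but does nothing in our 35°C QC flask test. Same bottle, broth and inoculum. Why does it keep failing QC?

Most likely the supplement is fine and your QC test is run at a temperature where the cells don't need it. A prototroph can make its own vitamins, yet production may keep up near its growth optimum and limit growth at 22°C. Biotin can behave this way in the related S. aureus, possibly because adapting the membrane to cooler conditions raises demand for it. The effect varies and may not hold for your strain, so check it before changing QC. With the same bottle, broth and inoculum, temperature is the leading suspect, though the setups may also differ in aeration and timing.

Run identical flasks with and without supplement at both temperatures, in triplicate. Start at OD600 0.02 to 0.05 and follow whole curves, reading every 30 minutes at 35°C and every hour or two at 22°C.

- If the benefit appears only at 22°C, move QC to that temperature.
- If it appears early at 35°C and then disappears, your usual reading comes after both cultures have plateaued. Score growth rate or time to a set OD instead.
- If neither temperature shows it, match the ripening room's vessels, shaking and fill volume, since oxygen supply can change what limits growth.

For the revised test, include an unsupplemented control and a retained lot that works in the room, and set the pass limit from several runs. If QC has to stay at 35°C, check vitamin content by HPLC or with an indicator strain that requires the vitamin. I wouldn't reject this bottle on the current result.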